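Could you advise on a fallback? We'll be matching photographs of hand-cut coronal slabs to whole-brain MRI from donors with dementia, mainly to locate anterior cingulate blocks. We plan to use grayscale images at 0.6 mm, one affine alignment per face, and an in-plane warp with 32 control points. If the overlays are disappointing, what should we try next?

Look first at what your model forbids, because errors in frozen quantities resurface in adjustable ones. Livestock geneticists face this when they fix a DNA predictor's residual noise at zero: any real noise should get counted as genetic variation, lowering its apparent accuracy.

You freeze depth at one plane for both hemispheres, although they probably move past each other during cutting. Extra control points would only distort anatomy from the wrong level, making misplaced cingulate blocks look better aligned.

Instead, let each side of the cut find its own depth. Repeat your sequence separately with left and right 3D masks. Add a final stage that optimizes in-plane and through-plane displacements together, so that depth changes can replace false stretching, and permit 6.5 mm or more. Blend the two mappings, then check that the cingulate folds match and the warp doesn't fold over.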